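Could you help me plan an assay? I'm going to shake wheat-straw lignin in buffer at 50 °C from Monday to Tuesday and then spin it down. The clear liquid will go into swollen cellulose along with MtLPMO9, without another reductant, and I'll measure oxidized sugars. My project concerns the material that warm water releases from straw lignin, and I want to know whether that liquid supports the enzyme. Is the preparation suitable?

Yes, it is. Advance warming matters when you are rating whole lignin: a day at 50 °C with swollen cellulose before MtLPMO9 lowers the yield. Labs differ on that, so such holds need checking against simultaneous addition.

Your subject is the extract, and soaking is how you make it. Expect it to support oxidation. Add it with the enzyme in triplicate, include no-enzyme blanks and controls with buffer replacing extract, and stop everything after equal times. Go ahead with Monday's soak and report the result as the extract's activity.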